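A fishing boat's transmitter may fall quiet on the approach to harbour and resume after departure. A program that needs an in-port position sees one long trip. Analysts recover the hidden stop from speed, distance and the length of the silence, and check landing receipts.

Modellers face a related loss when they require a fixed number of simulated probe clusters to recognise a drug pocket. Many real receptor pockets fall short, probably because other sites compete for probes, so ranking within each structure works better. Both rules mistake a missing indicator for a missing object.

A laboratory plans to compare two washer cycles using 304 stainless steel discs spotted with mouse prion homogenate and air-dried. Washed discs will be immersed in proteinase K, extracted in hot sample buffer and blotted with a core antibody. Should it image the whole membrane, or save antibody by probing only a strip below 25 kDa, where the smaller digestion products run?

Cutting the strip excludes candidates before anyone examines them, and such filters consistently miss atypical positives. Smaller size serves here as the harbour position or cluster count, so a poor cycle could appear successful.

Keep the whole membrane. Prion protein digested on 316L beads can persist, weakened, at its original 25–35 kDa. Shielding is a possible explanation, and the same behaviour on these discs is plausible but unconfirmed.

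Ranking will not help here, because undigested normal protein runs in the same place. Include matched uninfected discs, which must show clear signal without enzyme and none after digestion. Begin with 25 µg/mL for 30 minutes at 37°C, confirming that free infected homogenate shifts. Then count surviving bands on infected discs at either position.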